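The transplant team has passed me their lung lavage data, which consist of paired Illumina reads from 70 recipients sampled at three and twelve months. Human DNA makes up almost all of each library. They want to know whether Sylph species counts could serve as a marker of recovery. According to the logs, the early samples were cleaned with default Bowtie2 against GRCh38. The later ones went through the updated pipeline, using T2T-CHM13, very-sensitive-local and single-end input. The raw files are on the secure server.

The switch to local, unpaired alignment coincides exactly with the time point. That worries me much more than the change of reference. Those settings can take away roughly two-thirds of Sylph richness in nasal samples with either reference, so simply comparing the existing files could invent a decline or conceal a recovery. I don't know whether the size carries over to lavage, and I'll have to measure it.

An ordination won't help much, because losing rare species barely moves abundance-based distances. Good retention of simulated viruses wouldn't answer the question either.

First, I'll leave the raw files protected and regenerate both visits against T2-CHM13's full assembly, T2T-CHM13, under two settings. One will be default end-to-end, and the other will be `--very-sensitive-local` with independent mates. A pair stays only if both reads survive.

Then I'll apply one Sylph configuration to everything and calculate 1 − (sensitive count / default count) per lavage, alongside changes in Shannon diversity and evenness. To pick out species that are repeatedly depleted, I'll fit filter as a fixed effect and sample as a random effect.

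I also want clues about why they go. Short local matches might catch bacterial reads, or leftover human reads might have been propping up false species. I'll compare estimated average nucleotide identity across several survivors, including low-GC ones, which may be more vulnerable. Lower identity would suggest bacterial loss and higher identity less human interference, though only loosely. For clinically interesting losses, I'll align discarded reads to both genomes. Full-length hits throughout the bacterial genome would favour real loss, and stronger human hits would favour an artefact.

The team will get the change between visits under each filter, with neither labelled as the true count. If the trends disagree, the marker isn't ready. For the archive I'll submit the sensitive files, without treating a clean rerun of that same filter as proof of anonymity.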